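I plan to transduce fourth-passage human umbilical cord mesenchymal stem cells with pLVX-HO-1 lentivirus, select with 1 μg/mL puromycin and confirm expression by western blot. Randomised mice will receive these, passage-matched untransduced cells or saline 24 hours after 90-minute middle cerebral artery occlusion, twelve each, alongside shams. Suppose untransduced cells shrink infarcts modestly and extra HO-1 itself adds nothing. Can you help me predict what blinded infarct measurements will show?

Let's start with what lentiviral transduction and puromycin selection rely on. They are most at home in robust cell lines that take up virus, die without the resistance gene and have enough divisions left to recover. Our cord cells are primary and have a finite lifespan, but at passage four they normally proliferate well and transduce readily, and 1 μg/mL puromycin is an ordinary selecting dose for them.

We should still ask whether the procedure changes what these cells are, since our untransduced comparator experiences neither virus nor selection. Integration occurs at different sites across a large pool, so no single insertion should shape its behaviour, and such cells generally retain their surface markers and differentiation capacity. Moreover, their benefit after stroke comes mainly from short-lived secretory and immune effects, with little lasting engraftment. A small shift in differentiation would hardly reach our readout. We would need a substantial change in those protective activities, and nothing here points to one.

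Next, we can ask whether matching passages really matches age. If only a few percent survived selection, they would need roughly five extra doublings and might lose potency. With a more typical survival of a third or more, we add only one or two. Even losing a tenth of an illustrative 20% benefit would shift infarct volume by just 2% of the saline value, well within this model's scatter. Massive death during selection or enlarged, slowly growing survivors would make us reconsider.

So, on your assumptions, we expect essentially no infarct in shams, the largest infarcts with saline, and a similar modest reduction in both cell groups. The western blot can show strong HO-1 overexpression while those two groups overlap. With twelve mice each, the modest advantage over saline may itself miss significance, but we expect no meaningful difference between HO-1 and untransduced cells.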